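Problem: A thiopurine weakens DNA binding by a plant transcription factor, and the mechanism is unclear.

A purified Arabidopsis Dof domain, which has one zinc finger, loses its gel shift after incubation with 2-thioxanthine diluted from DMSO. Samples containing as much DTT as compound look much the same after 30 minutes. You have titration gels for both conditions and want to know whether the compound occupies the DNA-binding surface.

The usual approach is to dismiss oxidation because DTT failed to rescue binding, but equimolar thiol may only halve the rate of zinc loss. Damage accumulates, so late samples look alike. The oxidant can come from the stock itself, because 2-thioxanthine can form a reactive disulfide in DMSO.

1. Examine the stock by LC-MS for disulfide. Compare it throughout with fresh, reduced compound prepared without DMSO.
2. Set up 200 µl wells with 5 µM protein and 100 µM of the zinc indicator 4-(2-pyridylazo)resorcinol (PAR). Use 25 mM HEPES/KOH pH 7.5, 70 mM KCl, 5% glycerol and 8% final DMSO, without EDTA.
3. Add compound from its inhibitory range up to 10 mM, if soluble. Include solvent-only, protein-free and xanthine controls, plus a known zinc ejector.
4. Record absorbance at 500 nm for an hour at room temperature. Calibrate with zinc sulfate, with and without compound.
5. Fit zinc released per protein to A(1 − exp(−kt)), where A is the final amount and k is the rate constant.
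6. Repeat with equimolar DTT and, separately, TCEP at five times the compound concentration. Compare k values.
7. Obtain a non-reducing protein mass spectrum, since chelation and unfolding also free zinc. A mixed disulfide adds the thione's mass minus 2 Da, and an internal disulfide subtracts 2 Da.

Release approaching one zinc per protein, with flat negative controls, supports oxidation even when DTT barely helps. TCEP protection alone is not proof. No release at inhibitory doses argues against finger oxidation if the ejector works, although PAR misses cysteines unrelated to zinc binding. Accept non-covalent binding only if dilution also restores function and the mass is unchanged.

The evidence comes from a few DNA glycosylases, so check that your domain loses zinc and DNA binding together under matched conditions.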